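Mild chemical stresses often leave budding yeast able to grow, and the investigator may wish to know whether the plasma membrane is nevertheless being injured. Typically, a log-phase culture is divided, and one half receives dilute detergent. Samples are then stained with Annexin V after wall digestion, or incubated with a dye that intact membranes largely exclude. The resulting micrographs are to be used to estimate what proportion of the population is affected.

Neither stain can be read at face value. Annexin V also binds at the bud scars of healthy cells, and about half of a growing population bears a scar. Subtracting the control does not solve this, since a mother that already stains is counted once whether wounded or not.

Counterstain with Calcofluor white and examine the chitin at each patch. A ring is a scar, and its patch is excluded. A spot is consistent with a wound, and its patch is retained. Compare the percentage of cells with at least one patch outside scars in treated and mock cultures, listing lysed or uniformly stained cells separately. Evidence for the scar signal is limited, so confirm it in untreated cells of your strain.

Dye uptake misses most wounds, apparently because calcium-dependent repair closes them quickly. Incubate undigested cells with DAPI for 15 minutes with no addition, the stress, 20 mM EGTA, or both. High uptake confined to the combination supports wounding and resealing. Because EGTA may sensitize cells, this is not an exact wounding rate.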